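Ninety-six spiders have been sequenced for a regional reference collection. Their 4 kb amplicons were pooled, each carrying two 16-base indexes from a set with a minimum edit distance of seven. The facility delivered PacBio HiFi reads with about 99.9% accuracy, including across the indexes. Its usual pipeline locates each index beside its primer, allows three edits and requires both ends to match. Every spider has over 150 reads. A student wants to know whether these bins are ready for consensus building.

A correctly located index can be mistaken for another only if sequencing errors carry it most of the way there. With minimum edit distance d and tolerance k, this takes at least d − k errors, which here is 7 − 3 = 4.

For a small, independent error rate p, the chance of four or more errors in 16 bases is approximately C(16, 4)p⁴, or 1,820p⁴.

At the 12–22% error of noisy Nanopore reads, heavily damaged and mislocated indexes are common enough that generous matching can mix specimens. These reads, however, have p = 0.001, giving about two in a billion. Real errors cluster, but even a thousandfold underestimate would be negligible. Accurate primer sequence also fixes each index's position. The usual rule, 2k + 1 ≤ d, therefore applies, and three edits satisfies it.

Keep the facility's assignments. Filter by length and quality, trim indexes and primers, and screen for co-amplified prey as usual. Then align each spider's reads and call its consensus. The available depth is ample.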